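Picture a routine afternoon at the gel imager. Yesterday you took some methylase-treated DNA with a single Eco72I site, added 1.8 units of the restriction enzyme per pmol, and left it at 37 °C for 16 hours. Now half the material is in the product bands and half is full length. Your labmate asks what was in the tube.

Most people answer that half the molecules were unmethylated, assuming that any methyl group blocks cutting. But every molecule could have been methylated on one strand. This digest cuts roughly half of such DNA, whichever strand is marked, even with the methyl beside the cleaved bond.

That figure is loose, so digest matched duplexes methylated on neither strand, each strand alone, and both. Confirm complete cutting of the first and resistance of the last, and measure the hemimethylated fraction cut, h. Your sample's cut fraction, C, then puts incomplete methylation between C and C/h. Today, that means anywhere from half to everything.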